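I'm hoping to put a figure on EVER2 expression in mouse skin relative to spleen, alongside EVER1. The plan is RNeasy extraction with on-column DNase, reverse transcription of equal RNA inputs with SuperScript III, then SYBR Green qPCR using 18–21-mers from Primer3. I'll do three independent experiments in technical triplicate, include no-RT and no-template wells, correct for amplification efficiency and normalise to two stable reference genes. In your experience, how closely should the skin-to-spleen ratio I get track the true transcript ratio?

The useful way to judge this is to follow the transcripts from the animal to the well. After excision, the cells lose their oxygen supply and begin a stress response, but a few minutes is short against typical mRNA half-lives of hours. Degradation once the tissue is damaged is the more credible risk, since spleen is rich in RNases and tough skin is slow to admit lysis buffer. To distort your ratio twofold, though, the target would have to suffer twice the loss of the references in one tissue relative to the other. With prompt freezing, thorough homogenisation and similarly short amplicons, most loss is shared and cancels.

Once it is cDNA, the target competes for primers, and SYBR Green would report any wrong product. Could EVER1 be counted as EVER2? Both primers would have to bind the paralogue with well-matched 3′ ends, which is unlikely for 18–21-mers in genes this diverged. Primer-dimer could matter if the skin signal is very weak, but it would need to rival the real product to cause a twofold error. Your no-template wells and a melt curve should reveal that, while DNase and the no-RT wells cover genomic DNA. A routine Primer-BLAST search and one product of the right size would settle the remaining doubt.

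Finally, each transcript is copied with its own efficiency, but this largely cancels when you compare the same amplicon between tissues. A residual efficiency error of two percentage points across a five-cycle difference contributes only about 5%.

Judging from the method rather than personal experience, your ratio should track the true one well, roughly within 1.5-fold, and perhaps twofold if the skin signal is near the quantification limit. The plan is sound as it stands. Report each gene as a whole-tissue skin-to-spleen ratio relative to your references, bearing in mind that whole skin averages over several cell types.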